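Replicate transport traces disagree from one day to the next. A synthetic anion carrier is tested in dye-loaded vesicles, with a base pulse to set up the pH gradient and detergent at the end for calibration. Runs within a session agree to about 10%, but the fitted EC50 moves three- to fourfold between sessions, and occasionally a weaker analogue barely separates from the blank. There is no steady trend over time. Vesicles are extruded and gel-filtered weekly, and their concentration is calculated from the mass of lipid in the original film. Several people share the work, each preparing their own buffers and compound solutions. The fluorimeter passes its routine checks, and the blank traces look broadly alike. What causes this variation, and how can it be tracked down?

The likeliest cause is a varying carrier-to-lipid ratio, which blanks won't reveal. Check these in order:

1. Compound stocks may differ through weighing errors, precipitation or aggregation. Weigh at least 5 mg, share single-use DMSO aliquots, avoid aqueous dilutions, and fix the addition volume and stirring.
2. Lipid recovery varies after extrusion and gel filtration. Measure each batch by phosphate or Stewart assay.
3. Buffers and base may differ, changing the gradient. Share them and measure the pH after the pulse.

Have one person test everyone's stocks on one vesicle batch in one afternoon. If they agree, use one stock to compare batches, then buffers, then operators. Check old records too, since shifts within one batch argue against lipid recovery. Include a reference carrier every session and report relative EC50s if scatter persists.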